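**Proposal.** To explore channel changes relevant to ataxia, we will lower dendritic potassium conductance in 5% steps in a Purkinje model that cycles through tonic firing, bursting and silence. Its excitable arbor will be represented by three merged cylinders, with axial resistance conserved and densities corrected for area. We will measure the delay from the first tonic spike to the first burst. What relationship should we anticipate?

**Review.** This delay measures how long one excitable region stays quiet while another fires, yet merging branches moves the two together. Proximity changes their influence on each other and can eliminate a state altogether, whatever is done about area.

In the full model, I would anticipate earlier bursts as potassium conductance falls, since that current holds the dendrites in check. In the proposed version, expect bursting from the outset, even in the control, probably because the adjacent soma already overpowers the current. The resulting flat curve would make an important conductance look irrelevant.

The proposal should recognise that a shortened tree can lose a firing mode, here the tonic one, though in neocortical pyramidal models it is bursting. Please restore separation with a narrow, active coupling compartment after the soma, as loading the dendrites does not recover the cycle. Begin at 400 µm by 3 µm and fit the length at your resistivity against every mode, revising the area ratio C as you go. Should bursts drop out, test shorter as well as longer couplers. If extracellular potassium accumulation is included, start by dividing its rate coefficient by C, because multiplying would also curtail tonic firing. Match the control's tonic duration to the full model before lowering any conductance.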